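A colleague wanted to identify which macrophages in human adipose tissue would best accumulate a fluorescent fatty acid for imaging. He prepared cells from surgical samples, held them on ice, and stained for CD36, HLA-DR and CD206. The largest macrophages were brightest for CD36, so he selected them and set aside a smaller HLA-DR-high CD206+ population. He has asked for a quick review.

The receptor was stained on ice, but probe loading will happen at 37 °C. In naive mouse peritoneum, smaller, CD36-dim MHCII+CD206+ macrophages take up more fatty acid than large residents, and MHCII-high cells gain surface CD36 within 20 minutes of warming. CPT1A, mitochondrial potential and Cd36/Pparg transcripts track uptake better there.

Human fat may behave differently, so he should test both populations. He should measure BODIPY C16 uptake for 20 minutes at 37 °C, compare warmed with cold CD36 in each subset, and choose by uptake paired within donors.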